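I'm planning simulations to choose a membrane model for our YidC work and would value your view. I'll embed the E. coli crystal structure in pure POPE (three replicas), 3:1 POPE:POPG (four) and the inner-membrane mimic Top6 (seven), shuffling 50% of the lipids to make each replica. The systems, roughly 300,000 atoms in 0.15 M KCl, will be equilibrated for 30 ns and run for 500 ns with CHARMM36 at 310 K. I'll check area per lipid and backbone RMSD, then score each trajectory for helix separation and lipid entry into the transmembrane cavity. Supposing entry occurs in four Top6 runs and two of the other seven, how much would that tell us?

It would tell you that lipids can enter the cavity within 500 ns in this model, but very little about which membrane favours entry. Four of seven against two of seven gives a two-sided Fisher's exact p of about 0.6, so a split like that would be unremarkable if all three membranes behaved identically. The other seven also pool two compositions, and their two events would show that entry doesn't require Top6.

I did wonder whether a chance cluster of particular lipids beside the cavity could drive entry. For that to bias the comparison, the Top6 runs would need to share a favourable starting arrangement, and shuffling each replica works against that. Lipids also diffuse roughly a few nanometres in 500 ns, enough for many of the protein's neighbours to exchange. Local fluctuations occur in real mixed membranes too, so here they are part of the scatter your replicas sample, and they don't change my reading.

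I'd report entry separately for each composition, with time to first entry, residence time and helix separation, treating each trajectory as one observation. Resolving a true difference of about 60% versus 30% would take roughly 40 to 50 runs per membrane, which is hardly worthwhile just to choose a model. Provided area per lipid and RMSD settle, I'd use Top6 because it best resembles the E. coli inner membrane, without claiming that it promotes entry.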